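Picture a single fruit fly neuron, its branches being counted. To learn whether synaptic release shapes them, you express a release-blocking protein and compare it with a disabled version. But the disabled version can nudge branching too, possibly through leftover activity, and a subtle effect disappears. Flies carrying only the reporter expose this.

The general point is that a control chosen for what it's missing may still push the readout the same way, and you lose whatever it contributes.

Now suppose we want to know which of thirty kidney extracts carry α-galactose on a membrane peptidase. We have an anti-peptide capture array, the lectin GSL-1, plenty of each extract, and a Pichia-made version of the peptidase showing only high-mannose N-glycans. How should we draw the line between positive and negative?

You'll be tempted by the yeast protein. That's our disabled construct, and buffer-only spots are our reporter-only flies. Yeast protein with no detectable galactose can bind GSL-1, as well as ECL and EEL, perhaps by mannose cross-reaction. And whereas the fly shift is slight, this GSL-1 signal can, at higher input, overtake a galactosylated form's. Real positives would fall under your line.

Not every lab sees this, so run a dilution series against buffer spots. Then make your negative from the kidney protein itself, using α-galactosidase plus α-N-acetylgalactosaminidase. Include a mock digest, verify removal, and confirm equal capture. Draw the line three standard deviations above the digested wells' mean. A true positive should clear it and lose signal on digestion.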